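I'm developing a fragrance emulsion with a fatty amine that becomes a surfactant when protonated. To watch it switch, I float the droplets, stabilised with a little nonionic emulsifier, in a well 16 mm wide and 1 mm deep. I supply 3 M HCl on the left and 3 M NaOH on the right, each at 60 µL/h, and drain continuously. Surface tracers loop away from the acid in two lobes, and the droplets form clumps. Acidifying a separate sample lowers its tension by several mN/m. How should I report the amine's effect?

Report its effects on the loops and on the clumps separately, and only after running the well without it. Feeds this concentrated can circulate a millimetre of water with no switchable surfactant present. Your flow heads toward higher expected tension, but also toward the denser feed, so its direction settles nothing.

1. Estimate the candidate speeds from depth h, width L, viscosity μ and feed rate Q. Pumping, Q/(hL), is about 1 µm/s. Buoyancy, Δρgh³/(48μL), approaches 1 mm/s before dilution, given a density difference near 70 kg/m³. Marangoni flow is about Δγh/(4μL). Use your tension drop only as an upper bound, because the difference sustained across the well may be far smaller.

2. Leave out the amine while keeping the acid, base, emulsifier, depth and pump settings. This is the most informative run. The amine is your only precursor; if you later assemble the surfactant from two, omit each in turn.

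3. Exchange the inlets and confirm that the pattern moves with the solutions.

4. Substitute water for the acid, for the base, and then for both. Water alone may produce lobes. These runs remove density contrast along with chemistry, so they cannot tell the two apart.

5. For every condition, average particle image velocimetry over about two minutes. Make a separate record of where clumps appear, travel and disperse.

6. Compare the outcomes. Loops that persist without amine do not require it, though faster loops with amine suggest a contribution. Clumps found only with amine support a role in clustering.

7. Test what drives any remaining flow. Buoyancy is plausible, but neutralisation heat, salt gradients and the emulsifier are still there. Use a compatible additive with little surface activity to equalise the densities of both feeds and the bath, or to reverse the contrast. Buoyant circulation should weaken or turn around.

You may end up reporting that the feeds carry the droplets while the amine gathers them.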